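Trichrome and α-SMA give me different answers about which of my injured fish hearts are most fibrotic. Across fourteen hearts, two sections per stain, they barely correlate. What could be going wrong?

Possibly nothing is wrong, because the stains measure different things. Trichrome shows accumulated collagen, while α-SMA need not mark the cells making it. In resected zebrafish hearts, fibroblasts activate with little or no α-SMA, and interstitial positive cells may be another cell type. This is less certain after the first week, and may not hold for cryoinjury or other fish. I'd use collagen as the fibrosis measure and report α-SMA-positive cells separately, with their identity undetermined unless you co-label them.

Before accepting that explanation, check three technical causes, in this order:

- Two sections may not represent the heart. These wounds are small and change quickly with depth. Plot section one against section two for each stain. If a stain disagrees with itself, it cannot correlate well with the other. Use five or six evenly spaced levels through the wound, with the stains on adjacent sections.
- You may be measuring signal outside the scar. Bulbus and vessel walls contain α-SMA, valves and bulbus contain collagen, and clot autofluoresces. Look at the overlays from the three most discordant hearts, exclude those structures and use the same region and denominator for both stains.
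- Staining or thresholds may vary between runs. Colour your plot by batch and look for clustering. The bulbus should be strongly positive with both stains, and a no-primary control should be nearly blank. If collagen is weak, restain together after treating with Bouin's for an hour at 56 °C, or use AFOG, which separates fibrin from muscle more clearly.

Start with the section comparison, since it needs no new staining, and separate the hearts by time after injury if that varies. Fourteen hearts also give a very imprecise correlation: an observed value near zero has a 95% interval of roughly −0.5 to 0.5, and similar injuries leave little range to correlate.

If each stain agrees with itself and the controls look right, the difference is probably biological. For an independent check on the fibrosis ranking, run picrosirius red on spare sections, which should track the trichrome. To identify the α-SMA cells, co-label for tcf21 or col1a2, adding an endothelial marker because endocardium also expresses col1a2. For activation, measure postnb or fn1a/b within fibroblasts.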